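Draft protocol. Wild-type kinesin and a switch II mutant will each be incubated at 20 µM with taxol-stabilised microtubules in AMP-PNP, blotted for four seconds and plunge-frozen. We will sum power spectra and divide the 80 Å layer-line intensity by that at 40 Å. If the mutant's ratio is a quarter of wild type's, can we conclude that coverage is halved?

Comments. This infers absence from a signature that needs more than presence, and such rules undercount. Scoring only neuron breakage or loss in APOE4 worms likewise overlooks damaged axons that are merely kinked.

Your signature needs orderly heads. Full coverage with about 15 Å of axial wobble would give the same ratio, so you could report a nonexistent binding defect. Dividing by the 40 Å line doesn't separate order from occupancy. Please amend as follows:

1. Include bare and saturated wild-type controls.
2. Judge coverage from integrated motor density in real-space averages of unselected segments.
3. Verify by co-sedimentation in the same nucleotide and buffer.
4. Interpret a weak line with substantial density as disordered binding.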